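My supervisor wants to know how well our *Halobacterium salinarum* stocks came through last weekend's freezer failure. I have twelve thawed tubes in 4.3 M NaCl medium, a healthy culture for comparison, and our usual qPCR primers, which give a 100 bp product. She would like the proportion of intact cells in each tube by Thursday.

I should move the cells into 2 M NaCl, 25 mM KCl and 15% sucrose, round them up with 5 mM EDTA, and then run propidium monoazide qPCR on about 580 bp. Sucrose keeps live cells whole and amplifiable at reduced salt, while EDTA disperses the S-layer. In full brine, the dye would leave some dead cells looking alive. Our usual primers must go, since they would give roughly three cycles of dead-cell suppression. Skipping EDTA would give about six, whereas both changes should give over ten. I will check that thawed survivors tolerate this handling.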